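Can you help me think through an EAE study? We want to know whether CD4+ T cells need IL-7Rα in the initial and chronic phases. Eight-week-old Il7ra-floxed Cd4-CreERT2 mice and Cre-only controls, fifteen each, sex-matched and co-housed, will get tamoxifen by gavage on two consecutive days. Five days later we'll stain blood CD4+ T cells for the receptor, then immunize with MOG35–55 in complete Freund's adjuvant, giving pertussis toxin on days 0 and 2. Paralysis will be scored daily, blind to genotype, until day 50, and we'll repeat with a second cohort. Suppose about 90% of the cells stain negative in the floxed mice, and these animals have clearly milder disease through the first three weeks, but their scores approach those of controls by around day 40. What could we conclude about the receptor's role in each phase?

I first need to ask whether the mice are still knockouts when their scores catch up. The blood stain describes them just before immunization, and day 40 is more than six weeks after the last tamoxifen dose. Deletion is permanent in each recombined cell, but the population can change.

About 10% of CD4+ cells still have the receptor, and IL-7 supports the survival of naive and memory T cells. Those escapees therefore have an advantage over their deleted neighbours, and immunization lets the MOG-specific ones expand enormously. A tenfold shortfall is only a little over three doublings, and they need only populate the CNS lesions to cause disease. Meanwhile, marrow precursors did not express CD4 during the pulse, so they retain the gene, and the active thymus of a young mouse will export intact cells again within a few weeks. I think these routes together could easily account for the whole catch-up. A smaller starting pool of competent cells would produce just this sort of delayed disease.

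I also wonder whether the early difference could come from tamoxifen or Cre toxicity, but the controls receive both, so I can set that aside.

I would conclude that IL-7Rα on CD4+ T cells is needed for full early disease, whether through their survival or their activation. I could not conclude that it is dispensable in the chronic phase, because the likeliest reading is that receptor-positive cells have returned. I would repeat the staining around days 20, 40 and 50, and measure deletion in sorted CNS and lymphoid CD4+ cells by genomic PCR, since activated cells downregulate the receptor anyway. Repeated tamoxifen in both genotypes would help maintain deletion. To test the chronic phase directly, I would start tamoxifen in a separate cohort after disease is established and verify deletion at the end.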